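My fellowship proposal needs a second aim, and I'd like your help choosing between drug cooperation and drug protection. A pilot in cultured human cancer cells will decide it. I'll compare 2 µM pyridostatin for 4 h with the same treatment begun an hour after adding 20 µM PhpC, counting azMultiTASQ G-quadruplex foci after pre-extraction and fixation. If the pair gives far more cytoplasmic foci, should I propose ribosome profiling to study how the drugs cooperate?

A higher count with both drugs would not establish cooperation. With this staining, PhpC by itself lifts cytoplasmic foci about four- to fivefold in HeLa cells. In any other line, treat its baseline as unknown until measured. You could otherwise devote an aim to an interaction that is really one drug's effect.

Expand the pilot to four arms: untreated (U), pyridostatin (S), PhpC for the whole 5 h (P) and both (C). Process them together, hold thresholds constant and keep cytoplasmic and nuclear counts apart.

The comparison that matters is C − P against S − U, because it asks how many foci pyridostatin adds in each background. Also compare C/P with S/U, remembering that a large P lowers the first ratio without any destabilization.

Then repeat the arms with 10 µM pyridostatin and γH2AX staining for DNA damage. In HeLa cells, PhpC does not move that baseline and cuts the induced fold rise by about half.

Draft the aim around protection from DNA damage, and commit to it when your pilot shows the expected γH2AX reduction.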